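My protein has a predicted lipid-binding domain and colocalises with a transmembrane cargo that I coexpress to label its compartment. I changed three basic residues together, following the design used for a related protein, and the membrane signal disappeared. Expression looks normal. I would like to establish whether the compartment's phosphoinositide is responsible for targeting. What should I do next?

Make the three substitutions separately, and test each for partner association as well as lipid binding before attributing anything to the phosphoinositide. Include your cargo marker in the co-immunoprecipitations, since it could be the recruiter, and examine both the full-length protein and the isolated domain.

Your triple mutant may have broken two interactions despite expressing normally. The standard TKS5 double mutant does exactly that. Its R42A change removes detectable lipid binding but barely reduces endosomal targeting, while R93A mostly preserves lipid binding and eliminates both MT1-MMP association and targeting.

Look for similarly selective mutants, then quantify their intensity within segmented compartments at comparable expression, keeping cargo levels fixed. Next, deplete the lipid acutely while filming wild type. For endosomal PI3P, use 6 µM SAR405 for 15 minutes. If a partner emerges, delete its cytosolic tail in cells lacking the endogenous copy.

Accept each input when its mutant and independent perturbation agree. Your domain's functions may prove inseparable, and for now you can say only that targeting requires the intact domain.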